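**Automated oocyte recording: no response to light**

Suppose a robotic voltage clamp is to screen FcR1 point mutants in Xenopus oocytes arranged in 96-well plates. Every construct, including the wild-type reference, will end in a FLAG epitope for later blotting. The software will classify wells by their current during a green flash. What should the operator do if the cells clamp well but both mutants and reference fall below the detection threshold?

**Suspect the shared construct.** Even a short epitope directly on FcR1's C terminus wipes out much or all of its oocyte current, whichever amplifier records it. Deleting FLAG may not suffice, because native FcR1 responds weakly and only in some cells.

**Correct the reference first.** Replace its first 27 residues with rat gastric H+/K+-ATPase β-subunit residues 1–105 followed by Coccomyxa subellipsoidea rhodopsin residues 1–10. From this, make an untagged version, a direct eYFP fusion, and a version carrying the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal. The insert restores current with eYFP. Rescue with FLAG would need its own check, so plan to blot for eYFP.

**Run a pilot plate.** Load all three and a known pump from one oocyte batch. Use 30 ng of cRNA, two to three days with 1 µM all-trans-retinal, and light near 530 nm.

**Decide.** If the control fails, check the retinal, cells and illumination. If only the control responds, assess surface expression. If the Kir2.1 version responds reliably, move the mutants into it and rescreen, discarding the original negative calls.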